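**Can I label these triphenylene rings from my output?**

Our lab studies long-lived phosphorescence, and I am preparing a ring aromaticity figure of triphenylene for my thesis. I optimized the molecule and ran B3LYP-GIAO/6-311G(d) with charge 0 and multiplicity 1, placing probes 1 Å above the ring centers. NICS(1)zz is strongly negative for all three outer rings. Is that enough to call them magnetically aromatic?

Yes, it is. Extra work would be warranted for a T1 calculation, because UB3LYP can make small acene triplets look roughly 10–30 ppm too antiaromatic. That calls for CASSCF or a comparison with UHF. Your job used multiplicity 1, however, so it describes triphenylene's ordinary closed-shell ground state, where that triplet bias does not arise and B3LYP is a standard choice.

Read NICS(1)zz = −σzz as usual, with z perpendicular to the molecule, and label the outer rings aromatic. Give the functional and basis in the caption, and say that the figure shows S0.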